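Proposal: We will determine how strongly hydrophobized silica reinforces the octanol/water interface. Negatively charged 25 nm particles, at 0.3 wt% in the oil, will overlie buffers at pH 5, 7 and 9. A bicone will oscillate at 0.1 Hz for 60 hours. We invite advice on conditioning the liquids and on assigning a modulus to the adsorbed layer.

Review: You want a property of attached material from an instrument that responds to everything at that location. Such measurements confuse proximity with binding. In membrane simulations, calcium ions gripping lipids and ions still wrapped in water can occupy the same depth, so a depth profile cannot say how many are bound. Your unbound population would be silica lying on the interface, and you would overstate reinforcement by the adsorbed layer.

Negative particles can settle onto an interface that repels them and give a modulus that never levels off. Dissolved water appears to destabilize them in octanol, so conditioning by presaturation could make things worse.

Please add 60-hour standing tests in dry, partly wet and saturated octanol, and dry octanol over buffer, using the cell's material and oil depth. Monitor haze and supernatant concentration. If water accelerates losses, use dried oil and stop interpreting before appreciable deposition. At each pH, seek independent support for adsorption from pendant drop tension against a particle-free blank.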